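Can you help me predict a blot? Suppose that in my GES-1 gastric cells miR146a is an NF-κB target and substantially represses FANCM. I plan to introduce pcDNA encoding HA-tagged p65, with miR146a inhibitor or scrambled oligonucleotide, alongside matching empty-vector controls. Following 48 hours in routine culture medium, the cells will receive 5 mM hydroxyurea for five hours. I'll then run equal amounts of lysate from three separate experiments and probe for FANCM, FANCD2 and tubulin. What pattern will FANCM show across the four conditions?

FANCM should be weakest with p65 plus scrambled oligonucleotide, and the miR146a inhibitor should bring it back towards the control level.

| Condition | Expected FANCM relative to tubulin |
|---|---|
| Empty vector + scrambled | Baseline |
| Empty vector + inhibitor | Baseline or modestly higher |
| p65 + scrambled | Clearly reduced |
| p65 + inhibitor | Largely restored |

On your assumptions, p65 raises miR146a, which represses FANCM production. Forty-eight hours is a reasonable interval for the microRNA to accumulate and the protein to fall. The inhibitor sequesters the mature microRNA, so its effect should be largest where p65 has induced it. In empty-vector cells it can relieve only the repression due to endogenous miR146a.

Since NF-κB is a dimer, you might wonder whether supplying one tagged subunit is enough. For it to fail, p65 would have to lack a partner or remain trapped in the cytoplasm. However, p65 carries its own transactivation domains, forms active homodimers and pairs with endogenous p50. When overexpressed, it also exceeds the capacity of IκB to retain it, and the nine-residue HA tag is unlikely to interfere. It should therefore drive miR146a transcription without a further stimulus.

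All four groups receive the same hydroxyurea treatment, and five hours of replication stress should not erase differences built up over two days. Its main visible effect should be on FANCD2, inducing the slower-migrating monoubiquitinated form. Because FANCM helps recruit the Fanconi core complex, that upper band may be weaker with p65 and recover with the inhibitor, although this is less certain than the FANCM pattern.

The depth of the FANCM drop will depend on transfection efficiency, and rescue may be incomplete if some miR146a escapes inhibition, but the drop and recovery should recur across your three experiments.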